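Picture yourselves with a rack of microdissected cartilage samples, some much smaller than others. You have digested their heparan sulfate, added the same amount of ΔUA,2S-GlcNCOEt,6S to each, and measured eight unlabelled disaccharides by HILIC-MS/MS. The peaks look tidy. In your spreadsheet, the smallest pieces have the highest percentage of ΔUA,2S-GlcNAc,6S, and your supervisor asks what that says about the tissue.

Before you answer, ask what stayed the same as the pieces got smaller. The internal standard did, and the disaccharide that rose is its nearest relative. Any background from the spike takes a larger share as real material dwindles.

You might have checked the delicate trisulfated species and concluded that, if it was visible, everything was safe. Yet the spike's relative can need something like ten times more material. That figure rests on little evidence, and an impurity is only one possible explanation, so test your own bottle.

Inject solvent, then replicates of internal standard alone, and inspect every analyte channel. Change the dose. Does the background follow? Then you have found its source. Use the lowest dose that integrates precisely, matched across samples and calibrants.

Now calibrate using analyte area over internal standard area. Multiply the standard deviation of that ratio in spiked blanks by 3.3 and divide by the slope. Confirm this detection limit with low standards. A cartilage signal you cannot distinguish from those blanks is reported as not detected.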